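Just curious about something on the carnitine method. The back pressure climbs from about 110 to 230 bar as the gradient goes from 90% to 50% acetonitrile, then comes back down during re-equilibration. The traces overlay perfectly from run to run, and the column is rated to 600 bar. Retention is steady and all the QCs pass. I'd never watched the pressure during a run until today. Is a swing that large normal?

Yes, that's normal. A 50% acetonitrile/water mixture is roughly twice as viscous as 90% acetonitrile, and at constant flow the pressure follows viscosity, so 110 to 230 bar is about what you'd expect. You're well below the column's limit, and with steady retention and passing QCs, there's nothing to change.

Save one of today's traces as a reference, since pressure often shows trouble before the QCs do. An upward creep over weeks suggests a clogging frit or guard, while new ripples or dips usually mean air, a leak or a sticking check valve.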